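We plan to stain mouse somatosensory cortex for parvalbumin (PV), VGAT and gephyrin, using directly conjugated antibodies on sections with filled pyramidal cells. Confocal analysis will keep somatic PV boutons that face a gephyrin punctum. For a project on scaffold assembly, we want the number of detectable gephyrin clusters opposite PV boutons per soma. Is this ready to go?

**Best answer:** People often ask about cross-reacting secondaries, but your direct conjugates remove that issue.

Your pass-or-fail step does resemble a known trap, in which real targets are discarded for lacking an expected trait. In drug-site mapping, insisting that excess drug displace a reactive probe can exclude real sites, possibly because both fit in the pocket.

In cortex, 20–35% of somatic inhibitory synapses can have no detectable gephyrin, so requiring it can undercount synapses and favour large ones. Labs differ on this, and anyone after synapse totals should check using presynaptic markers plus GABA-A receptors.

But the trap needs true targets that fail the rule. Your targets are detectable gephyrin clusters, and none of those can lack detectable gephyrin. Run the analysis as written, use consistent thresholds, and report gephyrin clusters opposite PV boutons for each soma and animal.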